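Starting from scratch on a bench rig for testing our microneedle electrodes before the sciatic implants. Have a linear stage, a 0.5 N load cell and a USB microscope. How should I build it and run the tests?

Build it vertically, with the electrode driven down into a nerve and force recorded alongside video. The aim is to show that needles penetrate well below their buckling load.

1. Bolt the stage to a heavy base and mount the load cell on it with a short, rigid holder. Add a travel stop and a cutoff near 0.4 N. Tighten fixtures off the cell, since fingers easily overload it.

2. Calibrate with 0.1 to 20 g weights and sample at about 1 kHz. Single needles may need only millinewtons, so use a smaller cell if noise exceeds about 0.5 mN.

3. Set the microscope side-on and synchronize it with an LED flash.

4. Debug in 0.6% agarose, then use fresh sciatic nerve, because gel lacks an epineurium. Pin it at natural length in a silicone groove and keep it moist.

5. Start at 0.1 mm/s, then compare 0.01 and 1 mm/s. Make about ten insertions per condition at fresh spots across at least three nerves, recording peak force, dimpling and success. Repeat with your surgical angles and support, since the groove may hide slipping and rolling.

6. Buckle spare needles against a hard surface that pins the tip. On a nerve the tip may skate or the tissue roll, so divide that load by eight for the fixed-free worst case (K = 2 instead of 0.7). Aim for the result to be at least three times the insertion force. If they fall short, sharpen, shorten or thicken them.

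Check tips and 1 kHz impedance before and after, and dye a few needles, since deep dimpling can look like entry.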